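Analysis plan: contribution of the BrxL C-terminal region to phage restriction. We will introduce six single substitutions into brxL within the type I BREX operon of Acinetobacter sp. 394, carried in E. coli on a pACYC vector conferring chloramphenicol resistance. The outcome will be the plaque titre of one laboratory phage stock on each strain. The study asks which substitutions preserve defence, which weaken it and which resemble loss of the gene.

Source of clones. Every complete assembly will be transformed directly into ER2683, which maintains the active system. The customary passage through DH10B is excluded because it can return inactivating mutations in essentially all clones. Such damage can remove roughly hundredfold protection and would be scored as an effect of the substitution. Replication would not expose the error, since cultures from one clone share its defect. We regard the host as the most probable cause, while allowing that fragment or assembly quality could be responsible.

Construction. Each substitution will be made and verified in a plasmid containing brxL alone. The gene will be amplified, as will two overlapping fragments spanning the rest of the operon plasmid. All three will be gel-purified and joined by Gibson assembly, and transformants will be selected on 25 µg/mL chloramphenicol.

Eligibility. Four colonies per variant will undergo whole-plasmid sequencing, because lesions need not lie near the edit or a junction. A clone qualifies only when the intended change is its sole difference from the reference. Qualifying clones will be stocked in ER2683.

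Repeated construction failure. Should a variant keep yielding damaged clones, one assembly reaction and, separately, verified wild-type plasmid will each be divided between DH10B and ER2683. Several plasmids per group will be sequenced in full. Lesions limited to one strain will be taken to implicate that host. Lesions limited to the assembly in both strains will implicate the fragments or the substitution.

Measurement. Each variant will be assayed in at least three biological replicates, together with wild type, empty vector and a brxL deletion. Within each replicate, fold protection will be calculated as the empty-vector titre divided by the test-strain titre, and variants will be compared with the wild-type and deletion values.

Interpretation. A variant lacking an eligible clone will be reported as not determined. Reduced defence will be attributed to a substitution only in a fully verified plasmid.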